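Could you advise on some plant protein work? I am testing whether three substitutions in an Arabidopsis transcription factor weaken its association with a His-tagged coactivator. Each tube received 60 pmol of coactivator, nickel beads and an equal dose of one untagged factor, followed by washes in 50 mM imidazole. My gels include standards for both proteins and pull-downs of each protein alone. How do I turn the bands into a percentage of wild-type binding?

Compare the recovered factor directly, since every tube began with equal coactivator. Convert bands to pmol, subtract each factor's recovery without coactivator, and divide the corrected mutant amount by the corrected wild-type amount.

Imidazole washes can strip tagged protein, and a bound partner sometimes helps it stay. Dividing by recovered coactivator would then give wild type a larger denominator, hiding part of the defect. Plot coactivator recovery separately, and normalize to it only if it matches the coactivator-alone control across independent replicates. Treat your percentages as semiquantitative.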